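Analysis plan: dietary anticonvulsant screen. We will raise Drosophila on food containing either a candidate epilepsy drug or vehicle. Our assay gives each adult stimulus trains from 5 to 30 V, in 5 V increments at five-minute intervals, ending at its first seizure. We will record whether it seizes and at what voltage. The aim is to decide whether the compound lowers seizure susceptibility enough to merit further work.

Each diet group will be randomized between the full series and one beginning at 20 V, provided pilot responders typically seize well below that. Early, ineffective trains may suppress later seizures despite the rests, and unequal suppression between diets could mimic a raised threshold. Our primary outcome will therefore be the proportion seizing by 30 V, compared between diets within each schedule by Fisher's exact test. We will claim lower baseline susceptibility only if the benefit holds under both. This precaution rests on limited genetic evidence, and the two schedules will check whether it applies to drug treatment.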